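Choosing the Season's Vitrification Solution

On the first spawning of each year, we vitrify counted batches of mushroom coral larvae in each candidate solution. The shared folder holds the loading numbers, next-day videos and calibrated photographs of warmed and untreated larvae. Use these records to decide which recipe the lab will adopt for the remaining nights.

1. Count only normally shaped, forward swimmers, because damaged tissue can also move.
2. Size about 100 per group, including untreated larvae, because vitrification can apparently produce fragments resembling small larvae. Use V = (4/3)πb²c, where b is the half-length and c the half-width.
3. Compare median volumes before ranking recipes, because the one that breaks the most larvae could give the highest count.
4. Where volumes drop markedly, treat swimmers/loaded as a ceiling on survival, and never choose on that figure alone. Recheck each season, because evidence on fragmentation remains slight.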